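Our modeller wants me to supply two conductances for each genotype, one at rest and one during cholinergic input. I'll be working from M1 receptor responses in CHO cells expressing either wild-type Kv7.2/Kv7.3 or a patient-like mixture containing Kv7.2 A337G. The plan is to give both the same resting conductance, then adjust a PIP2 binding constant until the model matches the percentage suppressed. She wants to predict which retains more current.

The shared resting conductance is the assumption I have to fix. In CHO cells, the A337G mixture carries only around two fifths of wild-type current, despite undiminished surface protein. It often loses a smaller share on M1 activation, though inconsistently. Fitting that with tighter binding would give the model a channel that thrives on little PIP2, when the real one needs more.

I'll measure absolute density at +40 mV in both genotypes, with and without extra PIP2 synthesis from PIP5K. An increase in wild type will verify the enzyme, and a variant that closes the gap has the higher requirement. Absolute currents before and during agonist will supply her two conductances.

Timing needs its own data, so I'll drive a voltage-sensitive phosphatase for 10 seconds at +100 mV and track the return for 30 seconds at −20 mV. Whether any of this carries over to neurons at 37 °C would take recordings under those conditions.

Given catch-up and slow decay, I'll send her a lower resting conductance, a greater PIP2 requirement and slower kinetics, without a fitted binding constant.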